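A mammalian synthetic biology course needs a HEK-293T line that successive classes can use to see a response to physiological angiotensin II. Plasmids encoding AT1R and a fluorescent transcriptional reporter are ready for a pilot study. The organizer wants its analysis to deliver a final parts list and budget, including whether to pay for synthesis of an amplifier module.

The purchase depends on sensitivity, which we will measure after integrating the receptor. Co-transfecting this sensor transiently makes its half-maximal concentration over a hundredfold higher than in a selected AT1R-integrated pool, even one whose reporter remains transient. Budgeting from that prototype could buy an unnecessary module, and we will not rely on plasmid titration to compensate.

We will integrate AT1R with Sleeping Beauty, select for about ten days, transfect the reporter and record a complete dose-response curve. If the pool responds clearly at classroom doses, the amplifier stays off the order.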